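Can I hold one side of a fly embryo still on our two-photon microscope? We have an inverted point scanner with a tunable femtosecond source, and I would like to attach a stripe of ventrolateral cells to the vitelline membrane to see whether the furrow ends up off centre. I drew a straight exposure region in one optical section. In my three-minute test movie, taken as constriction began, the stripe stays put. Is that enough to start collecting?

Set the focus at the boundary between the epithelium and the vitelline membrane, and reset it as you move along the stripe. The egg is curved, so a line in one optical section can touch that boundary at its ends and run through cytoplasm in the middle. Spots on the boundary can hold throughout invagination. Spots just 2–5 μm inside hold at first and then detach, so the furrow could finish nearer the midline than it would under lasting restraint.

Your test cannot tell these apart, because even untreated lateral cells hardly move that early. Their shift of roughly 35 μm starts about six minutes after ventral cells have lost a fifth of their apical area.

Reference settings are 1,030 nm, 50 MHz, about 200 mW at the filled back aperture of a 1.1 NA water objective, and 40 ms per exposure. Recalibrate these for your scanner.

Then film all of invagination and take a kymograph across the stripe in every embryo. If the trace bends ventrally, the attachment has gone. Correct the depth before changing the power.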